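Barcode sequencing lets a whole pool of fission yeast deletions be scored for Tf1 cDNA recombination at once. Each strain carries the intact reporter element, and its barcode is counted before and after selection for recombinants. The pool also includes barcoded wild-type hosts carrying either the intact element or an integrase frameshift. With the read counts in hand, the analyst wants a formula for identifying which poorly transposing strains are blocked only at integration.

The natural first move is to accept barcodes enriched as much as the frameshift's. Yet enrichment, the after-to-before read ratio, tracks recombinants per cell, and integrase protein raises that frequency without catalysis. The deletions encode this protein, so their reference must supply it too.

Rerun the pool with several barcoded, stable, catalytically dead integrase controls. Divide all enrichments by wild type's, giving R for each deletion and mean B for these controls. A pure integration block predicts R/B near one. Frameshift-level strains fall roughly a third short and cannot be called integration-specific.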